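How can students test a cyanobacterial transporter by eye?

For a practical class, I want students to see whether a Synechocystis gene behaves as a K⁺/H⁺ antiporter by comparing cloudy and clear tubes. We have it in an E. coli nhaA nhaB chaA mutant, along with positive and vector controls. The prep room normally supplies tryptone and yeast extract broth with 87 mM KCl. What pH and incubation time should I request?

Request pH 8.0 and 24 hours at 37 °C, but above all ask for the broth without KCl. Have it buffered with 100 mM HEPES–Tris, with no NaCl, KOH or NaOH. The nutrients already contain enough potassium for rescue.

With the normal supplement, the host withstands pH 8.0 by itself, so even the vector tubes turn cloudy. Going to pH 8.5 can leave tubes clear despite a working antiporter.

This recipe has not been widely tested, so check beforehand that your batch gives a cloudy positive control and a clear vector tube.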